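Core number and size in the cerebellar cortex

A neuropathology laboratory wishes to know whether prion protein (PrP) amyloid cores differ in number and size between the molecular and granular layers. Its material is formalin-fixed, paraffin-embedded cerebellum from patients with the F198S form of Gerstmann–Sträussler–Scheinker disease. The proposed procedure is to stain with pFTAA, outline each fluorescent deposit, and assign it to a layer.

The choice of dye decides whether cores are measured at all. In this material, the oligothiophenes pFTAA and HS-84 fail to light the cores and instead label a rim around them. Thioflavin S lights the cores and should be used. The filaments might have a fold that oligothiophenes cannot label, or packing and fixation might conceal the binding sites, but neither idea has been tested.

Rim fluorescence must not be read as PrP simply because the tissue lacks tau deposits and freestanding amyloid-β (Aβ) plaques. Aβ encircles many cores in the same pattern and is the probable source, although diffuse PrP is also present.

1. Cut three serial sections at 8 µm and record their order, so that plaques can be matched.
2. Stain the central section with thioflavin S. Record the position and layer of each candidate core.
3. Treat one flanking section with 88% formic acid for 15 minutes at room temperature. Immunostain with a mid-region PrP antibody, such as BioLegend 3F4 at 1:500, to confirm the candidates. Antibodies directed at either end of PrP miss the cores.
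4. Immunostain the other flanking section for Aβ, for example with NAB228 at 1:200. This shows where Aβ lies, without identifying the protein to which a dye is bound.
5. Outline each confirmed core on the thioflavin S image. Because this dye binds Aβ too, rim and core can run together, and the Aβ pattern should guide the boundary.
6. Take areas from those outlines. The PrP-immunostained area includes diffuse deposits and would overstate each core roughly twentyfold.

The failure is specific in its known extent. Both oligothiophenes label A117V neocortical plaques and remain reasonable there, while other PrP amyloid calls for a check of core labelling first. For the present comparison, report the density and size of confirmed thioflavin S cores in each layer, with rims as a separate measurement.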